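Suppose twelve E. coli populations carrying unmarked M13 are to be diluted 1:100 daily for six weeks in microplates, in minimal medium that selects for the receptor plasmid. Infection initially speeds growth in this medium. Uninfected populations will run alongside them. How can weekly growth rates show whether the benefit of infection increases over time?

Write measured growth roughly as r = h + fb, where h is uninfected growth, f the infected fraction and b the effect of infection. Evolution raises h, so r can climb even as f reaches zero. Without fresh hosts, M13 can indeed vanish from most populations, despite its early benefit and plasmid selection.

Growth therefore cannot establish infection. Freeze samples regularly, spot filtrates on ancestral lawns, and check negatives by PCR. To maintain M13, add about 1% uninfected ancestor per transfer. This introduces gene flow and horizontal transmission, so supplement controls equally.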